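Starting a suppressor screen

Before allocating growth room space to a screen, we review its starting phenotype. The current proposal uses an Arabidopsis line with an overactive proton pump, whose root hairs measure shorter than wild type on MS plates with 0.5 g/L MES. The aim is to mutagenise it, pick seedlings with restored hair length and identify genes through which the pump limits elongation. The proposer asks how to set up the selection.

Retest the parent line on 10 mM MES alongside standard plates before mutagenising anything.

1. Grow it with wild type on both media at pH 5.7. Overactive pumps acidify 0.5 g/L MES medium enough to shorten hairs, and stronger buffer can reverse the ranking.
2. Measure at equal age and test the genotype-by-buffer interaction, which shows whether the phenotype depends on the plate.
3. If the deficit disappears or reverses, rethink the screen. Selection on standard plates could yield mutants that merely release less acid or tolerate it, without revealing any direct brake on elongation.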